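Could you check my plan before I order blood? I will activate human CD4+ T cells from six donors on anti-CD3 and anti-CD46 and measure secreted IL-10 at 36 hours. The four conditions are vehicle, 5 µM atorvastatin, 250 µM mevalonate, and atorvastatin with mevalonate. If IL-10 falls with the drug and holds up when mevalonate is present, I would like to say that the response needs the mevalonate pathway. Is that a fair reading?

Yes, it is. An add-back misleads when the supplement lifts the block it was supposed to bypass. That happens in these T cells when soluble cholesterol is given with 25-hydroxycholesterol: the repressed SREBP-2 target transcripts come back along with IL-10, so the rescue cannot show that cholesterol was lacking.

Your inhibitor, however, is atorvastatin. You are adding no oxysterol whose entry or action could be disturbed, and no cholesterol supplement. The statin inhibits HMG-CoA reductase directly, and mevalonate is that enzyme's product, so it feeds the pathway below a step that remains inhibited.

Split each donor's cells across your four conditions, with matched solvent, and add the compounds at activation. Collect supernatants at 36 hours and compare IL-10 within donors. Expect atorvastatin to lower it and mevalonate to prevent the fall. Your wording fits that result, since it names the pathway without choosing among its products.

Run the experiment as designed, and report that pattern as showing that IL-10 production requires the mevalonate pathway.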